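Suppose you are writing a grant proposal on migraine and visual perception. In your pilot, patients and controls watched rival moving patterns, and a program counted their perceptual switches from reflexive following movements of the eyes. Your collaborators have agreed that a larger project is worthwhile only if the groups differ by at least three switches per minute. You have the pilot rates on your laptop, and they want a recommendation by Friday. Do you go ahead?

First find out what fraction of real switches your program catches, because that sets the scale of your difference. Record slow and fast switchers from both groups while they report rivalry, and while they watch physical reversals. Fit M = hT + f, where M is the program's rate and T the reference rate. The slope h estimates the fraction caught, and f estimates false alarms per minute. Use the physical reversals to check that sloppy reporting has not flattened the slope.

Why bother? False alarms pad everyone's count, while misses take more from fast switchers. The groups move closer together, yet the correlation with reports can remain excellent. If you catch two thirds of switches, a true gap of three looks like two, and you abandon a worthwhile project.

So, when errors are shared, compare (M2 − M1)/h with your threshold. When they differ, the bias can run either way, and you correct each group using its own (M − f)/h. Bootstrap people through the whole calculation, and show your collaborators both raw and corrected gaps. Support for this model is still slim, so check it on recordings you left out of the fit.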